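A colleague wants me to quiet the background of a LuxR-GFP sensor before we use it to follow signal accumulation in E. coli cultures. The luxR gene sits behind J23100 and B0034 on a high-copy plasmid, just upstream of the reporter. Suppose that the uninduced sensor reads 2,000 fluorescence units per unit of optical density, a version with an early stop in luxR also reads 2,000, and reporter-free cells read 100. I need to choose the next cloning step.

A heavily expressed activator can fire its promoter without inducer, as BjaR does in E. coli, and then a weaker ribosome-binding site is the remedy. Here, though, losing LuxR altogether leaves all 1,900 units above autofluorescence in place. Making less of it cannot remove a signal that doesn't need it. The transcription must be coming from the reporter promoter's own activity or from readthrough, so the usual repairs apply. I will keep B0034, insert a strong double terminator ahead of the reporter promoter, and tighten that promoter if background remains.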